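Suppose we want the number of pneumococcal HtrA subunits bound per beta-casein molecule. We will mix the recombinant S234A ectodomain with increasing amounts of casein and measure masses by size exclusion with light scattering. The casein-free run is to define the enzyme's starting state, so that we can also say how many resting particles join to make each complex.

A rushed calculation would mistake the mutant's starting state for the enzyme's. A complex weighs M = nH + kC, for n subunits of mass H and k caseins of mass C. Building it takes n/r resting particles, where r is the resting mass divided by H. Casein-free S234A gives both r = 6 and r = 1, while wild type gives r = 1. Neither gives the customary 3. So first size both without casein, matching column, buffer and loads. Whether casein makes wild type form hexamers remains open. Take r from the active wild type, and report n:k as the mutant's stoichiometry.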